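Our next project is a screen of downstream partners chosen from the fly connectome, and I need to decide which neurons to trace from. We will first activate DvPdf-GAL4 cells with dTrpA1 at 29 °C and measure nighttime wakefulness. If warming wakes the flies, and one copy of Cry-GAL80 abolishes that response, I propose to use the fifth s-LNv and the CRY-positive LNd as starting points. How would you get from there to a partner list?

Run the same activation with Pdf-GAL80 before choosing the starting cells. One Cry-GAL80 copy does block this driver in your two candidates. It leaves expression in the PDF-positive s-LNvs, despite their reputation as CRY-positive cells, but that expression may be reduced. Partial repression could drop dTrpA1 below a working level there and abolish waking, sending your screen after the wrong circuit.

1. Test the driver and dTrpA1 with no GAL80, with Cry-GAL80 and with Pdf-GAL80, alongside warmed parental controls. Pdf-GAL80 removes this driver's reporter expression from PDF neurons.

2. Image GFP in each genotype with a PDF co-stain, holding the settings constant and below saturation. Inspect projections as well as cell bodies, because evening-cell branches run alongside the s-LNv dorsal projection.

3. Let the behavior select the starting cells. If both repressors abolish waking, keep the PDF neurons among your candidates. If waking survives Pdf-GAL80 but disappears with Cry-GAL80, trace from the two evening cells and rank their partners by synapse count.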